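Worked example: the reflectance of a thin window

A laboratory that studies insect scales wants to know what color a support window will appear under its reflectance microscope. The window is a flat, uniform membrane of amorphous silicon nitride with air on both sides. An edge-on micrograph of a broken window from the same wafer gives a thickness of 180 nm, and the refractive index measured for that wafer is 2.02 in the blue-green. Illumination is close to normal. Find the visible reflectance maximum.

Use the ordinary film equation, λ = 2nd·cosθ/(m + ½). With cosθ close to 1 and m = 1, the maximum is at 2 × 2.02 × 180/1.5, or about 485 nm. The adjacent orders lie in the infrared and ultraviolet, so the window should look blue-green.

The same calculation needs more care when the film is the lower lamina of a butterfly scale. There, measured features often lie 40–80 nm beyond the wavelengths obtained from sectioned thickness and an index of 1.56, the equivalent of 20–25 nm of extra thickness. Tilt and metal coating fail to explain the difference. Since laboratories have had mixed results, anyone measuring scales should establish its size from their own paired sections and spectra.

This specimen, however, is a manufactured membrane that is flat, homogeneous and of measured index. It meets the assumptions of the equation, and an empirical adjustment for scale laminae has no bearing on it. Report 485 nm, with the usual uncertainty from thickness and index. An error of 2 nm in thickness moves the answer by about 5 nm.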